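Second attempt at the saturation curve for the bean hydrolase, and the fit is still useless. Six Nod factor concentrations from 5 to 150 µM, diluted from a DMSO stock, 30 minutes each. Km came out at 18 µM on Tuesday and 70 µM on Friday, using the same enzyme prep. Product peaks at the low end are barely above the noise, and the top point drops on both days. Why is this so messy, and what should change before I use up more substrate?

Most likely you aren't measuring true initial rates across a usable range. The low points that define Km are mostly noise, and the falling top point cannot fit a Michaelis-Menten curve, so small errors could easily move Km fourfold.

- Weak peaks may reflect too little material injected. Use larger reactions at the low end, concentrate them on C18 with an internal standard, and inject more. Simply incubating longer risks exhausting the substrate.
- Thirty minutes may be outside the linear range. Check your existing traces for product as a fraction of product plus remaining substrate. If conversion exceeds about 15%, reduce the enzyme or time.
- The top point may be inhibited by DMSO, if solvent rose with substrate. Bring every tube to the same concentration, ideally 2% or less. If it was already matched, suspect Nod factor aggregation before true substrate inhibition.
- The enzyme may have faded between runs. Lower Friday rates at the well-measured concentrations would suggest this. Use single-use frozen aliquots and a reference reaction each day.

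Before another curve, run one small pilot. Sample 5 and 50 µM reactions at 5, 15 and 30 minutes, and add a 50 µM reaction containing your previous highest DMSO level. Also spin a small enzyme-free 150 µM sample and compare the supernatant with an unspun portion. A loss indicates precipitation, although micelles will not pellet.

Then run about eight concentrations in duplicate, from the lowest you can quantify to the highest that behaves, perhaps 5 to 100 µM. Make the dilutions in DMSO and add equal volumes to low-binding tubes, which also limits adsorption losses. Fit the untransformed rates by nonlinear regression and inspect the confidence interval.

If the curve still won't level off, report kcat/Km from the initial slope and give Km only as a lower bound.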